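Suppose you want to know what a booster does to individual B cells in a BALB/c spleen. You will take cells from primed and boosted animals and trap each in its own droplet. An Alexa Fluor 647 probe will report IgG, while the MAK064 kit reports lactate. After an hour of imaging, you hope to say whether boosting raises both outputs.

Your IgG numbers come from dye collecting on beads. Add that kit, though, and the dye fades in some 10–60% of droplets with cells, probably by oxidation. Throw those away and you preferentially keep low lactate releasers.

So run kit-free cells alongside. For every occupied droplet, express the drop from initial to lowest later whole-droplet brightness as a percentage. Flag anything over the kit-free median plus three standard deviations. Flagged cells still count for lactate, but write "unmeasurable" for their IgG. Then judge the booster's effect on IgG from the kit-free run.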